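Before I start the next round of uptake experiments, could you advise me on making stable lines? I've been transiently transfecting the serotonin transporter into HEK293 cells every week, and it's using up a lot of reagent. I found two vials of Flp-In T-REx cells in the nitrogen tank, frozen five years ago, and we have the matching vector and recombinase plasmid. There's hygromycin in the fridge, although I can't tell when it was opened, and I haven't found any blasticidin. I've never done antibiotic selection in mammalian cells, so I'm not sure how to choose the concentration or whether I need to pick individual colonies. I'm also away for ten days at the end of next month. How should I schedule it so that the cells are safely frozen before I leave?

Thaw a vial now and allow five to six weeks to reach frozen stocks. You can pool colonies, since they share one integration site. Order fresh hygromycin and blasticidin, which maintains the Tet repressor. A few days without it is fine.

- In week 1, recover the cells, add blasticidin (15 µg/mL), test for mycoplasma and clone SERT into the FRT/TO vector.
- In week 2, freeze parental stocks and transfect six-well cultures with 9:1 pOG44 to construct by mass, without Zeocin. Include a control lacking pOG44. After 48 hours, split to below 25% confluence.
- In weeks 2 to 4, select with blasticidin plus 50, 100 or 200 µg/mL hygromycin in parallel, which saves a separate kill curve. Feed every three to four days and keep the lowest dose that kills the control. Expect nearly everything to die before colonies appear.
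- In weeks 5 to 6, pool, expand and freeze at least five vials in 10% DMSO.

Aim to freeze a week before leaving, so you can test a thaw. If you run late, freeze fewer vials or have a colleague feed the plates.

Check uptake after 24 hours with 1 µg/mL tetracycline, against uninduced and paroxetine controls. Use tetracycline-screened serum to limit leaky expression.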